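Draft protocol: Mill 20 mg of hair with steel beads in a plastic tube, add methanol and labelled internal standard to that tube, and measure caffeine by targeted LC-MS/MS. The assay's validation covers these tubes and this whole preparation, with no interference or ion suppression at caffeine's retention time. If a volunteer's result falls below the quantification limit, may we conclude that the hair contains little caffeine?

Comments: Filling an abraded container with solvent invites leaching from its wall. In untargeted hair work, the leached compounds can mask real signals, so the dry powder is first transferred and weighed.

To produce a falsely low result, however, they must interfere where the analyte is measured. Your single-compound assay has been shown free of that under these exact conditions. The conclusion is sound, and the procedure can stand:

1. Weigh and mill the hair.
2. Extract in the same tube, with the internal standard.
3. Run the usual calibrators and controls.
4. Report the result as below the limit, per milligram of starting hair.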